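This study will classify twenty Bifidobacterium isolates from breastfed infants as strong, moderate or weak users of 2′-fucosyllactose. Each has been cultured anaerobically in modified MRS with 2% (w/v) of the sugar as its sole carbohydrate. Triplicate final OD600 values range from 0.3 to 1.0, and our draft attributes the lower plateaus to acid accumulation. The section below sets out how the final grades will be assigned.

Titrate the sugar before grading any isolate or blaming acid. Yield can decline as sugar rises, so 2% may understate growth by nearly half. How widely this occurs is unknown.

Test 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% in biological triplicate for 72 hours, with constant inoculum and medium strength, alongside no-sugar and lactose controls. Grade each isolate on its highest blank-corrected final OD, confirmed independently. Report the corresponding concentration and the shortfall, 1 − (OD at 2% / peak OD). A simple acid ceiling predicts a flat yield with added sugar and would not explain a decline.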